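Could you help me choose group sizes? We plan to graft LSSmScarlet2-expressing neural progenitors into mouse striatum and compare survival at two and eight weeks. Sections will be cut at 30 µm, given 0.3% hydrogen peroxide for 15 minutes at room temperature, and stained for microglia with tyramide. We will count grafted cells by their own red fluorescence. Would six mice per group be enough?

Before choosing a number, notice that the signal you count must pass through a treatment meant for a different stain. Reactive chemicals reach everything in a section, and if they damage a label, every replicate inherits the error. Extra animals cannot average it away.

Your peroxide is there for the microglial stain, but it also reaches the graft. Living cells could go dark and be scored as lost, and any variance estimate would come from whichever bright ones remained.

Even 0.3% for 15 minutes can abolish LSSmScarlet2 fluorescence, so remove that step. Wash three times for 5 minutes in PBS, block for an hour in 5% normal serum with 0.3% Triton X-100, and detect your microglial primary with a far-red conjugated secondary. Image the same pilot cells before and after staining at identical settings, alongside a buffer-only section, and check that the dim ones remain countable. Then calculate group size from the variation between mice stained this way.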